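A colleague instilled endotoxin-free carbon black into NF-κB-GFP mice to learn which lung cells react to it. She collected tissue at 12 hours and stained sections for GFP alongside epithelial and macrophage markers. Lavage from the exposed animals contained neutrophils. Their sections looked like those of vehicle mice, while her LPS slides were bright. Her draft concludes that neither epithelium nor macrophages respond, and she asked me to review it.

The slides cannot exclude either cell type. After a mild sterile stimulus, GFP staining can be blank throughout an inflamed lung, probably because it is too insensitive. Bright LPS slides establish only that strong activation is visible.

I advised her to purify type II cells and lavage macrophages, removing neutrophils, and run qPCR for Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz. She should normalise to Actb and Hprt and compare each population with its vehicle counterpart in at least four independent preparations. Reproducible induction of several targets identifies a responder, even without GFP.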